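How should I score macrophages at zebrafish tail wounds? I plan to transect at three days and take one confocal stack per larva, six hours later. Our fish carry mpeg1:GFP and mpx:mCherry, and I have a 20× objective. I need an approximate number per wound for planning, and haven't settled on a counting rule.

Best answer: People will warn you about bleaching, but with one stack per fish it is hardly a concern.

The more interesting issue is naming cells by a reporter, since a label that is selective in one setting can collect extra targets elsewhere. The dye QUMA-1, for instance, reports folded RNA in human cells but also lights up DNA in malaria parasites. At wounds like yours, mpeg1:mCherry (gl23) marks enough neutrophils to inflate macrophage counts. Paired with mpx:GFP, it leaves about 14% of labelled cells double-positive, and those belong with the neutrophils.

A serious overcount needs a sizeable overlap, though, and you have the colour-swapped pair. At your injury and timepoint its overlap is only about 2%, too little to matter for a rough figure. Image the full thickness of the tail, count green cells between the vascular loop and the cut, and report that number per larva.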